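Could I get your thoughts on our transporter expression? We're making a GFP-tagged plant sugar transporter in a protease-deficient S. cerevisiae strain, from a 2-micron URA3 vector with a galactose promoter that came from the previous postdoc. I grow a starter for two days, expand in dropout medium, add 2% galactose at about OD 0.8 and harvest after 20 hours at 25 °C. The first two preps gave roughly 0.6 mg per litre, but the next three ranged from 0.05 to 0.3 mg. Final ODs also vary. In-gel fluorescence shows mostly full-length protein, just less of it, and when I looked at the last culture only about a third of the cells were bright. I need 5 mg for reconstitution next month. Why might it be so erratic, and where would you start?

With only a third of cells bright, I'd first suspect plasmid loss or low copy number, since long starters favour poor expressers. Residual glucose could also cause patchy induction if you expand in 2% glucose.

- Retransform, screen several colonies for fluorescence, and freeze the best. Use overnight starters in uracil dropout with 2% glucose.
- Expand in dropout with 0.1% glucose, then induce at OD 0.6.
- Compare colony counts on YPD and uracil dropout at harvest. Far fewer on dropout means plasmid loss. Otherwise, suspect low copy number or glucose, which a test strip at induction will reveal.

If it stays erratic, sequence the plasmid and try a leu2-d vector in a leu2 host. Budget 12 to 15 litres once yields recover, checking each flask's fluorescence before pooling.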